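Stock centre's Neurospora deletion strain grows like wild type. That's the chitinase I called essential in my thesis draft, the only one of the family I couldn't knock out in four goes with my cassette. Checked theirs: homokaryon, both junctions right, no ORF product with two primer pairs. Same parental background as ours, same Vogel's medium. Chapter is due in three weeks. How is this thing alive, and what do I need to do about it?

It's almost certainly alive because the gene isn't essential. A verified homokaryon in the same background and medium outweighs four failed transformations, which show only that you didn't recover a knockout. Repeating guards against bad luck, but a problem with the construct or locus recurs every time. The likeliest culprit is your cassette (wrong flanks or a damaged marker), followed by poor targeting, especially if your recipient wasn't a mus-51 or mus-52 mutant.

Tell your supervisor now and rewrite the claim. You could say: "Four attempts yielded no deletion, but a verified stock centre homokaryon grew like wild type on Vogel's medium, indicating that the gene is dispensable under these conditions." Check the abstract and discussion for arguments that depend on essentiality, and offer redundancy among chitinases only as a possibility.

This week, confirm that their deletion and your cassette target the same gene ID, and that your ORF primers amplify wild-type DNA run alongside. Then run triplicate race tubes against the parent and photograph hyphae and conidiation. That gives you a figure and completes your set of family mutants.

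A suppressor is unlikely with such normal growth. To exclude one, cross to wild type and look for roughly half hygromycin-resistant progeny, all healthy. That takes about a month, so treat it as preparation for the defence and submit without waiting. I wouldn't spend the three weeks on a fifth transformation.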